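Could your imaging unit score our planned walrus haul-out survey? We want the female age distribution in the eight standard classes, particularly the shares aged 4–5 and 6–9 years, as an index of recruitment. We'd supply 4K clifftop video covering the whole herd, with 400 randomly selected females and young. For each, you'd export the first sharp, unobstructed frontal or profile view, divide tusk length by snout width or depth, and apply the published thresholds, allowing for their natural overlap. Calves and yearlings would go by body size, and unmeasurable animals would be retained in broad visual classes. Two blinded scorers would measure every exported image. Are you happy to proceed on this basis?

Random selection from footage of the whole herd limits the bias from animals clustering by age, and retaining unmeasurable individuals avoids silently dropping the young. Natural overlap between classes is already allowed for. What remains is whether a ratio measured on screen is the ratio those thresholds describe.

Dividing by snout size cancels distance, but does it cancel angle? The camera looks down from a cliff, and walruses hold their heads at many pitches. In a frontal view, snout width lies across the image and is preserved, while the tusks can point partly along the line of sight. Tusks tilted 30 degrees out of the image plane appear about 13% shorter, and at 45 degrees about 29% shorter. Such a frame can still be sharp, unobstructed and the first available.

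Would that average out over 400 animals? Foreshortening lowers the frontal ratio whichever way the tusks tilt, so the error is systematic. Older females would slip into the 6–9 class, some of that class into 4–5, and some of those lower still. The net change in each share is uncertain, but the herd would look younger, with a real risk of overstating recruitment. An allowance for biological overlap does not correct this, and two blinded scorers could agree perfectly on the same distorted image.

Are profiles equally vulnerable? Tusk length and snout depth run roughly parallel, so they shrink together and much of the error cancels, provided the snout margins remain visible. Calves and yearlings, classified by body size, escape this particular problem. The weakness therefore lies mainly in choosing frontal frames, and video offers a remedy because animals lift and turn their heads.

We should proceed once the export rule is changed. Follow each selected animal and take a true profile with clear snout margins, or a frontal frame in which the tusks lie square to the line of sight, near their greatest apparent length relative to snout width. Animals that never offer either view should stay in the broad visual classes.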